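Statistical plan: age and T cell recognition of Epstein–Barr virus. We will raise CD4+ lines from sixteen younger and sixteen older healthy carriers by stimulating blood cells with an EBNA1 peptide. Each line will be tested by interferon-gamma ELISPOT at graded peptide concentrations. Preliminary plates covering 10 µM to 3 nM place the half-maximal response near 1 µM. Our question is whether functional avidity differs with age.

We will titrate down to 10 pM and compare the lowest concentration at which each line stays positive. These lines are polyclonal, and EC50 can overlook a sensitive minority. In theory, making a tenth of the cells a thousandfold more sensitive reduces EC50 by only about 20%, yet cuts the dose giving 5% of maximum roughly fiftyfold.

Lines will be assayed at their first doubling, with 30,000 cells per well in duplicate and several peptide-free wells. Doses will be 10,000, 3,000, 1,000, 300, 100, 30, 10, 1, 0.1 and 0.01 nM. Positivity will require raw counts of at least twice background, five excess spots, and positive results at all higher doses. A Mann–Whitney test will compare endpoints, with lines positive at the floor tied. EC50 will be secondary.

Because a bigger response alone stays detectable longer, we will attribute a difference to avidity only if backgrounds and specific-cell frequencies are comparable and the low-dose tail persists after dividing each curve by its top response. This readout has little validation, so a subset of lines will be titrated again.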